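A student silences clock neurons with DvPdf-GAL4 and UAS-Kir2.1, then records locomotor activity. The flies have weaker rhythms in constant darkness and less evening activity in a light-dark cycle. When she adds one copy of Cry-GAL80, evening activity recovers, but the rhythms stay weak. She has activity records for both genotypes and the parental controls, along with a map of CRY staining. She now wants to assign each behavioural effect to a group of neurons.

**1. What must she establish before assigning either effect?**

She must establish which cells still express the transgene. She should add UAS-GFP, image beside siblings lacking GAL80, co-stain for PDF and PER, and score fibres as well as cell bodies. Subtracting the CRY map overestimates repression, because GAL80 works by binding GAL4 and strongly driven cells can escape. With this pairing, expect the fifth s-LNv and the CRY-positive LNd to lose expression. The PDF-positive s-LNvs keep it despite containing CRY. The CRY-negative LNds appear to keep it too, although that evidence is less direct.

**2. If her images agree, what does the recovery of evening activity suggest?**

It points to the fifth s-LNv and the CRY-positive LNd, since these are the cells released from silencing.

**3. Do the weak rhythms implicate the CRY-negative LNds?**

They do not single them out, because PDF neurons are still silenced. She should add Pdf-GAL80, which does block this driver in PDF neurons, confirm the loss by imaging, and repeat the recordings.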